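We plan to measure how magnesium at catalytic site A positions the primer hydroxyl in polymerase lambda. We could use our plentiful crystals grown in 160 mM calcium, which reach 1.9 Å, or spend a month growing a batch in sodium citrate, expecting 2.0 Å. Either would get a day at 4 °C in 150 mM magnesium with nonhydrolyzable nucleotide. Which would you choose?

The routes differ in what has to be displaced from the very spot you want to measure. Wherever displacement is partial, a structure blends the geometry of the newcomer with that of its predecessor, and slightly better resolution won't separate them.

With your existing crystals, the predecessor is calcium. Its bonds to oxygen run about 2.3–2.5 Å against magnesium's 2.1 Å, so you would risk placing the hydroxyl too far away.

Spend the month. Limited evidence shows that site A can retain about 70–80% calcium after the soak you describe, for reasons nobody has established. The usual reassurances fail, too: the adjacent site B can turn fully to magnesium, and a reactive nucleotide can give substantial product, while calcium still dominates A.

Keep calcium out of the new batch, and confirm distances near 2.1 Å under loose restraints, since A may also hold sodium or be empty. If you collect from the old crystals meanwhile, model A first as 0.7 calcium and 0.3 magnesium, and refine with the sum at most one and B-factors near those of the coordinating atoms.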